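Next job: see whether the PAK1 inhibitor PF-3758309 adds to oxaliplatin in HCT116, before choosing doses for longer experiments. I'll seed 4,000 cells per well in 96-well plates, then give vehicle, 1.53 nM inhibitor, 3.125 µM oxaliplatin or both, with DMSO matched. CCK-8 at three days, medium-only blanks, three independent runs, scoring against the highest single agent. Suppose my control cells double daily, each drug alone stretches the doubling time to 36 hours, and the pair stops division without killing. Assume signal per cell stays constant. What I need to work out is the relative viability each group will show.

Your readout follows the final number of cells, including those present at dosing. Over 72 hours, controls double three times and reach eight times their starting number. Each single agent allows two doublings, giving four times the starting number, while the combination stays where it began. Growth before dosing multiplies every group equally and cancels out.

If the result came out wrong despite clean blanks and vehicle wells, I would look first for a ceiling on the control signal. You will have roughly 32,000 to 64,000 cells per control well, depending on the attachment period, and a long CCK-8 incubation could compress that reading and inflate all the treated percentages. Your assumptions of steady doubling and constant signal per cell exclude this, and in practice a short incubation that keeps the controls in the linear range should be enough.

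The other thing those controls cannot see is which kinase is responsible, since PF-3758309 also inhibits PAK4 and other kinases. That would matter for a claim about PAK1 specifically. It cannot change these numbers, which follow from the growth rates whatever the target, or your decision about whether the compound adds to oxaliplatin.

You should therefore see 100% for vehicle, 50% for the inhibitor, 50% for oxaliplatin and 12.5% for the combination. The pair beats the highest single agent by 37.5 percentage points, so the inhibitor clearly adds to oxaliplatin at these doses. When choosing doses for longer experiments, remember that 12.5% here represents complete arrest with no killing, and that these percentages will fall with time as the controls keep growing. A plate read at dosing would mark that no-growth level for you.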